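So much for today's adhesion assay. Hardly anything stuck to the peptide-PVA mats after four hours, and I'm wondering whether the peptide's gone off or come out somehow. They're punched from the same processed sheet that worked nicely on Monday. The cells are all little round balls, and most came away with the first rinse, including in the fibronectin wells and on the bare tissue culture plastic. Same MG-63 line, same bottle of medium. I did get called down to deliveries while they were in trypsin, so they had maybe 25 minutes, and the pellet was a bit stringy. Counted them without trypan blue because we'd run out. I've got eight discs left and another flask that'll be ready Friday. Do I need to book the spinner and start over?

No, don't book the spinner. The cells also failed on fibronectin and tissue culture plastic, so today's result says nothing against your mats. Twenty-five minutes in trypsin is the likely culprit: it can strip adhesion receptors and kill cells, and a stringy pellet suggests DNA from lysed ones.

Keep the eight discs stored as before, and for Friday:

1. Borrow or order trypan blue, and look for at least 90% viability.
2. Trypsinize for about three to five minutes, stopping as soon as the cells release. Neutralize promptly with serum medium, or trypsin inhibitor if the assay is serum-free.
3. Spin gently, resuspend and let them recover for 15 to 30 minutes at 37°C.
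4. Seed a fibronectin well first, keeping the remaining suspension warm and mixing it occasionally. Healthy MG-63s should be attaching within 30 to 60 minutes.
5. Once they are, seed three or four discs with your usual controls and save the rest.

If the controls fail again with viable cells, try fresh medium and check the incubator's temperature and CO2 before using any discs. Only if the controls work and the mats don't would I suspect the peptide and make a new sheet. If you reseeded your stock from today's harvest, have a look at that flask tomorrow, and keep some of Friday's cells to carry the line on.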